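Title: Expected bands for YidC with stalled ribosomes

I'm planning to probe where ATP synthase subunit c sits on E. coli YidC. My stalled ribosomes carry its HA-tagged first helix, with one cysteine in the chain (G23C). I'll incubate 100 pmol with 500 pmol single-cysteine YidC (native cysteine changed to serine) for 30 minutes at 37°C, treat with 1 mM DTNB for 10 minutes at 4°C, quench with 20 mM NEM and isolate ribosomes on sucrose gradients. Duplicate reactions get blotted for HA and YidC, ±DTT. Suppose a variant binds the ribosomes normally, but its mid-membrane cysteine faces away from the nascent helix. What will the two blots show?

Both blots should show essentially no YidC–nascent chain adduct. The HA blot will show uncrosslinked chain, mainly as peptidyl-tRNA if that linkage survives sample preparation. The YidC blot will show monomer near 60 kDa, because bound YidC co-sediments without crosslinking. DTT should change little.

A disulfide requires the two sulfurs to meet, which an outward-facing cysteine largely prevents. Could DTNB create a misleading shift through other thiols? G23C is the chain's only cysteine, YidC has just one, and NEM blocks free thiols before isolation. Any stray YidC dimer or ribosomal protein adduct would lack HA, so it could not mimic the contact signal, a DTT-sensitive band shared by both blots.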